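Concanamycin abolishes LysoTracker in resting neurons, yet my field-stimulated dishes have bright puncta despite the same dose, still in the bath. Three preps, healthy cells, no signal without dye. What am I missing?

My best bet is that the block isn't holding during stimulation, which your resting control doesn't test. Electrical stimulation can largely erase the signs of a bafilomycin block with the drug still present. Concanamycin binds the same pump subunit, so it may be vulnerable too, though whether pumping actually resumes is unproven.

Concanamycin is potent and slow to wash out, so check whether those dishes really get the same preincubation, medium and order of additions. Dye loaded before the drug can linger, and a switch into stimulation buffer or a perfusion line can lower the effective dose through adsorption. Give 100 nM from a fresh aliquot for an hour before adding 50 nM dye, and include a sham dish with identical handling and electrodes. Image as stimulation ends, since the effect may fade.

If handling is already matched, another candidate is acidification that doesn't need the V-ATPase. Firing loads neurons with calcium, and organelles that exchange ions for protons could develop a transient gradient. That is a hypothesis, though, and bright puncta alone don't establish it. LysoTracker is a lipophilic weak base, so it can also label membranes without reporting pH. Finally, the electrodes can shift bath pH or generate reactive products, and a more alkaline bath increases dye uptake.

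The quickest test is to add 20 to 50 mM ammonium chloride once the puncta appear. Loss within a minute or two indicates a real pH gradient, whereas persistence suggests binding or a photoproduct. Then stimulate in 1 µM TTX. If the puncta remain, look at the electrodes, measure bath pH and use charge-balanced pulses. To test for drug inactivation, stimulate concanamycin medium without cells and see whether it still abolishes staining in resting neurons. If the puncta disappear in TTX, the effect needs firing, and calcium-free buffer is the next comparison. Keep exposure and display scaling fixed, and image a previously unilluminated field.

If the puncta need firing, collapse with ammonium chloride and survive a higher concanamycin dose or bafilomycin, take the result seriously, though either drug could still be failing. Confirm it with a ratiometric lysosomal pH reporter or preloaded pH-sensitive dextran, and use LAMP1 and a synaptic vesicle marker to identify the compartment before calling them lysosomes.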